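Dear student,

A few days in a refrigerator can cost respiratory syncytial virus antigen most of the prefusion form of its surface protein. The protein snaps irreversibly into another shape, although an antibody recognising both shapes still finds it.

Peptide particles that deliver messenger RNA also change in the cold. After some weeks they tend to damage cells less, possibly because loose peptide joins the particles or sticks to the tube. Both preparations go on changing after being put away, which brings me to your question.

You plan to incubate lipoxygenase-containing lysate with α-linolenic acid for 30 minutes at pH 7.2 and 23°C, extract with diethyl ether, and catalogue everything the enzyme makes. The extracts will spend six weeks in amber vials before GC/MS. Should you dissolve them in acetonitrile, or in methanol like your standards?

Your extract also faces a wait, during which anything reactive can turn into something else. Your counterpart of the prefusion protein is a 15,16-epoxytriene. Although its relative leukotriene A4 hydrolyses in seconds, some of this epoxide apparently survives your incubation and extraction. Methanol slowly opens it into a 1:1 pair of 9-methoxy-16-hydroxy acids, so your catalogue would lose one real product and gain two false ones.

Unlike refolding, this change needs a partner that you can withhold. Choose dry acetonitrile. Minimise acid, remove water, evaporate without heat, and store in about 1 mL under argon at −80°C. This precaution is reasoned but untested, so compare a stored aliquot with one analysed promptly.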